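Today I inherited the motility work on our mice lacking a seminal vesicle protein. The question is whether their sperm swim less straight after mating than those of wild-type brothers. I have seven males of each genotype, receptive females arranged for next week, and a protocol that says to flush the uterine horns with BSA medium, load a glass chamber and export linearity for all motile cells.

I should coat the chambers and prove that they work on fresh ejaculated sperm before comparing genotypes. The protocol relies on albumin, which suits epididymal cells, but around three in four freshly ejaculated cells will still catch on glass by the head.

Linearity is straight-line velocity divided by curvilinear velocity, so a tethered, wagging cell scores near zero. If our mutation alters stickiness, I could wrongly conclude that it alters swimming. Discarding most of the cells risks bias. Waiting will not rescue me either, since many remain stuck for hours and those that escape can be hyperactivated.

I'll dip warm slides and coverslips in 0.5–1% molten agarose, drain and dry them, add 100 µm spacers and rehydrate at 37°C. That recipe comes from general practice, so I'll run one fresh flush on both coated and untreated glass, scoring cells as free, intermittently attached or continuously attached. I want attachment down to roughly 10% with tails still vigorous. Otherwise, I'll look for gaps or try poly-HEMA.

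Then I'll film at a short, fixed delay, analyze free tracks and list attachment for every male.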